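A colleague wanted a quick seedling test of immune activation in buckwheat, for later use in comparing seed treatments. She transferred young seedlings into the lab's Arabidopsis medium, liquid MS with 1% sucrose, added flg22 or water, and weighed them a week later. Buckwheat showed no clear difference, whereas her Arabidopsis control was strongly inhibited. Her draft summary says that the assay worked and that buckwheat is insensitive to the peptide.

The summary goes beyond her data. She has shown that the peptide works, but Arabidopsis tolerates a sugar level that can obscure growth inhibition in poppy. Evidence for that effect is sparse, so for buckwheat it is a possibility she must test before blaming the species.

She should prepare two batches of MS, identical except that one omits sucrose, and split each between water and 5 µM flg22. All four groups need the same handling, with no medium replacement. After five to seven days she should weigh at least eight seedlings from each, and then repeat the experiment independently. Percent inhibition is 100 × (1 − mean treated weight / mean mock weight), always using mocks from the same medium and run.

If healthy seedlings are reproducibly inhibited only without sucrose, she should adopt that medium and report the first result as medium-dependent. If neither medium reveals inhibition, she should look for a reactive oxygen burst in leaf discs with luminol before using the word "insensitive".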